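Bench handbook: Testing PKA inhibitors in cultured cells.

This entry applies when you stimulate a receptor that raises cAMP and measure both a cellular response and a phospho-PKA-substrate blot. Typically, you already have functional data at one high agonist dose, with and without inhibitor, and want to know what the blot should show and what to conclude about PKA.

1. Collect matched dose curves for cAMP, bands and function. Function may need only one saturated PKA pool, so its survival cannot predict a blot that sums many.

2. Match agonist and cAMP analog doses for phosphorylation. If a cAMP antagonist abolishes the analog's bands, expect partial loss of the agonist's bands even with maximal function intact. Calculate inhibition as 1 − (inhibited increase over basal)/(control increase over basal).

3. Try H89, because ATP-site inhibition can reverse the ranking. It is unselective, so confirm with PKI and an inactive control, checking delivery by blot.

4. Report functional maxima and fold shifts, 10^(control pEC50 − inhibited pEC50), because saturating doses conceal shifts.

5. Inhibit cyclase at submaximal doses. With a fraction f of synthesis left, well-mixed, dose-proportional cAMP predicts a 1/f shift. No shift suggests local saturation. To check for resistant cyclase, confirm that cAMP and bands fall, and test a receptor generating less cAMP.

These expectations come from one cell type. Functions with little reserve may track the blot.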